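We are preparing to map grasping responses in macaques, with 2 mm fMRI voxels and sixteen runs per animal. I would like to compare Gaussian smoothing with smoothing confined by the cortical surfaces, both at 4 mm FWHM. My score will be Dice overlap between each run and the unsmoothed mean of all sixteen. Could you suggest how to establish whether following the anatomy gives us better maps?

Add unsmoothed maps and several widths, and score each run against the other fifteen. In coarse human motor maps scored your way, both smoothers lose to none on Dice at 6–12 mm. Macaques could differ, so check directly.

At equal FWHM, the confined smoother averages fewer voxels, which might supply part of any lead. Smooth white noise with both on each animal's grid, narrow the Gaussian until the remaining gray matter variances roughly agree, and rescore. Credit anatomy only if the lead persists, and adopt that smoother only where it also beats unsmoothed maps.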